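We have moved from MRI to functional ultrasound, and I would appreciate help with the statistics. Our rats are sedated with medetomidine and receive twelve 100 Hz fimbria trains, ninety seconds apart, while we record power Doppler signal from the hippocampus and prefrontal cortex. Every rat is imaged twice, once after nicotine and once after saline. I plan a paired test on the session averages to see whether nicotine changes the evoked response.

High-frequency fimbria trains can trigger afterdischarges, whichever instrument is watching. In BOLD, about half of sessions show a prolonged first hippocampal response, followed by larger late hippocampal responses and sometimes weaker prefrontal ones. Rats can switch between visits, so your paired difference could reflect a change of state.

Have someone blind to treatment classify every session by first-response recovery. Use the hippocampal power Doppler time course, scaled to its starting baseline with sustained elevations intact. Split only if recovery times cluster in two, and carry the label to the cortex.

Calculate 100 × (signal / baseline − 1) against the 12 seconds preceding each train. With your spacing, find where responses plateau and average those trains within each session. For each region, fit amplitude ~ treatment × state with a random intercept for rat. Repeat for time to peak.

Present state counts and your original paired test alongside, since nicotine could change which state occurs and bias the adjusted estimate. The evidence comes from small BOLD samples, so check your ultrasound labels against field potentials if possible.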